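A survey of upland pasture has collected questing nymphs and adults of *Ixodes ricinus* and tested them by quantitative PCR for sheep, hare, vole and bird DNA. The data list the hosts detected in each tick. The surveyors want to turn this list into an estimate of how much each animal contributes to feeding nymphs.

A questing nymph has eaten once, so its detections describe larval hosts. An adult has eaten twice. Remnants inside midgut cells can outlast two molts, and either meal can be missed. Larval DNA can appear about as often as nymphal DNA, even alone. Thus one detected host has no known stage, and two may both be real.

Define a host's share as its detections divided by all host detections, counting it once per tick. Let A be its share in adults, L its share in questing nymphs, and N its share of nymphal meals. If a fraction f of adult detections is larval, and cohorts and detectability are comparable, then approximately:

A = fL + (1 − f)N, so N = (A − fL)/(1 − f).

Reading A as N silently sets f to zero, exaggerating how much larval hosts feed nymphs. Instead, report adult detections as stage unresolved. Vary f widely, discard values giving negative shares, and retain only conclusions that hold throughout. Confirm them with nymphs collected from animals.

Laboratories report mixed results on carryover, so check it locally in adults raised on two distinguishable bloods.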